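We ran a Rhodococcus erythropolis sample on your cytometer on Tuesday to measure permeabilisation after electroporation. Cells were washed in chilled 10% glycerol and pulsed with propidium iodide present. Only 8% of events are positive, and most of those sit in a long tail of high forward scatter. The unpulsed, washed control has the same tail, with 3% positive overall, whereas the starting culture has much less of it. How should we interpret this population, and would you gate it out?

The tail is most likely clumps formed during the cold glycerol washes, since it appears without a pulse. Rhodococcus is hydrophobic and aggregates readily, and one dead cell can make a whole clump PI positive. I would exclude it from the single-cell estimate but report its size and positivity separately. The rise from 3% to 8% could reflect uptake or simply more clumping.

In your existing files, plot forward scatter area against height or width, apply one singlet gate throughout, and compare pulsed with unpulsed. Then check a washed sample by fluorescence microscopy. Clumps containing occasional red cells would confirm this, whereas uniformly red single cells would suggest wash damage.

Next time, split one culture between chilled and room-temperature washes, since cold washing can worsen clumping in some actinomycetes. Match the densities, chill both just before pulsing, and see whether the tail shrinks in your strain. Spin gently, and try 0.02 to 0.05% Tween 80, checking that it doesn't raise background staining. Pass samples through a 35 µm mesh before pulsing and run them slowly. Include heat-killed cells to locate the positives, and a SYTO counterstain to exclude debris.

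If singlets remain mostly negative, permeabilisation really is low, so try 12.5, 16 and 20 kV/cm. Add PI to a parallel aliquot 30 minutes after pulsing and plate for survival, because PI present during the pulse labels both killed and reversibly permeabilised cells.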